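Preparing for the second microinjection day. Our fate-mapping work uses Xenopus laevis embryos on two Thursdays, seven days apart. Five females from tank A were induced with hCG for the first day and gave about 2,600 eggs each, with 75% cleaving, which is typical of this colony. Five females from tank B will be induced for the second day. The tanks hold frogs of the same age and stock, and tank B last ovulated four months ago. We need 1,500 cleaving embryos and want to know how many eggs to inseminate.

Use the colony's ordinary cleavage rate. An extra allowance is sensible when the same females are induced again a week after ovulating. They then lay about as many eggs, but cleavage may fall to around two-thirds of its earlier level. Here the second day uses tank B, which has rested for four months. The week between sessions has no bearing on those frogs, so no reduction applies.

1. Check the animals against the tank record before giving hCG. This confirms that each is due for use under the approved protocol.
2. Take the usual figures for rested females as the forecast. Tank A is of matching age and stock and performed normally, so 2,600 eggs per female and 75% cleavage are reasonable estimates.
3. Divide the number of embryos required, E, by the expected cleavage proportion, p. This gives 1,500 / 0.75 = 2,000 eggs. Five females should lay about 13,000, so supply is unlikely to be limiting.
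4. Lay out dishes for those 2,000 eggs, plus the lab's normal reserve. There is no reason to scale up by half, which would only add sorting and use more sperm.
5. Take eggs from several females and label a separate dish for each clutch. Even fully rested frogs differ widely in output and fertility, and an occasional clutch gives almost nothing.
6. Score about 200 eggs per female when the first divisions appear. If the count points to fewer than 1,500 embryos, fertilise more from the best females while they are still laying. If every clutch is poor, check the sperm and buffers, since all the dishes share them.
7. Log each female's egg number, cleavage proportion and induction date, and return her to rest. These records keep the colony average current and show when she can next be used.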